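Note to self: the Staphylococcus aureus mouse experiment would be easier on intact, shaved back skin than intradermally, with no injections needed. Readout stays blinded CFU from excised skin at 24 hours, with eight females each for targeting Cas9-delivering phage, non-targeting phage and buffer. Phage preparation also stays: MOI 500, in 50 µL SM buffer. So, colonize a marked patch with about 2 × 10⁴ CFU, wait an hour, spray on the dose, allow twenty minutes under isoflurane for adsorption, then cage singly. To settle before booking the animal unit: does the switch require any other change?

An intradermal site keeps bacteria and phage in warm tissue fluid. Shaved, intact skin is dry and poor in nutrients, and that matters for this particular way of killing. The phage has to reach a cell and inject its DNA, and the cell then has to express Cas9 and its guide before the chromosome is cut. After an hour on the surface, the inoculum will probably have dried and slowed its metabolism. A 50 µL spray will rewet it, but such a thin film on a warm mouse may evaporate within minutes.

Twenty minutes of isoflurane prevents grooming during that window, but it doesn't keep the patch wet, and adsorption alone doesn't finish the job. Nor does an MOI of 500 rescue things. That is about ten million particles, which cannot diffuse to their targets without liquid. The main risk is therefore that all three groups give similar counts even though the construct works.

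The rest transfers reasonably well. Non-targeting phage separates sequence-specific killing from other phage effects, and buffer shows how many bacteria survive on their own. Single caging prevents exchange between mice, the marked patch fixes what you excise, and blinding protects the counts. Surface recovery may be more variable, but adding animals to the eight per group wouldn't fix a treatment that has dried out.

What you need is sustained moisture. An occlusive dressing could provide it, although mice pull at dressings and removal can strip off bacteria you meant to count. A simple water-rich gel holds the dose in place and can be collected with the skin. It may also help the staphylococci grow, so the controls need the same vehicle.

So yes, make one further change: apply the same phage dose in a preservative-free hydrogel, with matching gel in all three arms. Before booking, confirm on the bench that targeting phage still kills your strain in that gel. If it does, go ahead, and if it doesn't, change the gel base before using any mice.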